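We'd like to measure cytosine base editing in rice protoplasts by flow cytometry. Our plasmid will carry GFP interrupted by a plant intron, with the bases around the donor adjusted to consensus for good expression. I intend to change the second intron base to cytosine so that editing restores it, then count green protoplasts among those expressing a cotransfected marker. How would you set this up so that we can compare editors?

The consensus bases around your donor catch my eye. With such flanks, a mouse Vim intron in GFP plasmids tolerates any single donor substitution in HEK293T and N2a cells, leaving them fluorescent. That breadth of tolerance isn't established for plant introns, but plan for the possibility that your sensor starts on.

Change the first base too, so that editing the cytosine yields a single mutant. Build a few such double mutants, their expected products and likely bystander products, as a nearby exon edit can destroy fluorescence.

Transfect each separately in triplicate with marker and no editor. Include the parent, your original single mutant and marker alone. Compare percent positive and intensity at three days, or at your usual harvest if the protoplasts decline sooner.

Provided the parent is bright, your original design is usable if it stays dark. If both single and double mutants glow, check gating and splicing-independent fluorescence. If only the doubles are dark, compare your editors using the one whose edited product is brightest.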